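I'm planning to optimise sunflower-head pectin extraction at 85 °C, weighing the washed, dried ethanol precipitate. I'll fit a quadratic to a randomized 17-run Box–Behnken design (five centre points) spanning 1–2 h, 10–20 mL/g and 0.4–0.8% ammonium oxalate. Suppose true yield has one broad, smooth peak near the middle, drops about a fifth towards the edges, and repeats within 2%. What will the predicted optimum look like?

The predicted optimum should be a well-defined maximum inside your ranges, close to the true peak. That means somewhere near 1.5 h, 15 mL/g and 0.6% ammonium oxalate, with a predicted yield within a few percent of the true maximum and close to the mean of your centre points.

A single broad, smooth peak is the kind of surface a quadratic describes well. Your twelve edge-midpoint runs and five centre runs estimate all ten coefficients, leaving four degrees of freedom for pure error and three for lack of fit. A fall of about 20% is roughly ten times the run-to-run scatter, so the curvature will be clear. Expect negative squared terms and fairly small linear terms, since the surface is nearly level at the centre. Small or nonsignificant linear terms would not mean that those factors are unimportant.

The real peak will not be exactly parabolic, and any asymmetry can shift the fitted maximum a little. To mislead you seriously, though, the surface would need something like a narrow spike, a cliff or a second peak between the sampled levels, and the one you describe has none of these. The design's lack of corner runs also costs little, because your optimum lies near the middle, where you have replicated measurements and need no extrapolation.

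As a rough estimate, noise will move the fitted optimum by a tenth of each half-range or less, which is about 3 minutes, 0.5 mL/g and 0.02 percentage points of oxalate. Because the top is broad, misses of that size cost well under 1% of the yield. The contour plots should show closed rings around a gently rounded summit, and your usual confirmation extractions at the predicted settings should agree with the model to about your normal repeatability.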